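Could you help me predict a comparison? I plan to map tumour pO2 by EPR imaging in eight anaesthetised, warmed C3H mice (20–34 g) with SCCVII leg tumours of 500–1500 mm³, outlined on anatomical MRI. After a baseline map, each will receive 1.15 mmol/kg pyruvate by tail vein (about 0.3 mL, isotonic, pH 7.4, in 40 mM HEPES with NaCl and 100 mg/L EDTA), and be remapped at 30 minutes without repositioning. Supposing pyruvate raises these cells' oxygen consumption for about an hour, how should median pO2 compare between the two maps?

Let's follow the oxygen. It arrives in blood, diffuses into the tumour and is consumed, and the EPR probe's linewidth reports what remains. Tumours this large generally have little spare supply, so extra consumption should lower pO2 within minutes. At 30 minutes we are well inside the supposed hour of increased respiration.

Could the injection itself change delivery? We are adding 0.3 mL to roughly 1.5–2.5 mL of blood, enough to dilute haemoglobin and raise cardiac output briefly. Those effects oppose each other, however, and most isotonic fluid leaves the circulation over minutes to tens of minutes. To reverse our prediction, the remainder would have to sustain a rise in oxygen delivery exceeding the extra demand, which is unlikely.

The other ingredients have even less leverage. We give about 12 µmol of HEPES, already at blood pH, so it should barely shift oxygen release from haemoglobin. The EDTA amounts to roughly 0.1 µmol, against more than ten times that much calcium in plasma alone, with further calcium readily available. Neither should appreciably alter perfusion half an hour later.

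Finally, we follow the probe into the number. It clears between scans, which weakens the signal, but linewidth is largely independent of signal strength at suitably low concentrations. We could lose poorly filled voxels, so we should compare those with adequate signal in both maps. Leaving the mouse in place makes that straightforward. Voxels already near zero cannot fall much further, which may limit the change in the most hypoxic tumours.

We should therefore expect a lower median pO2 at 30 minutes than at baseline, plausibly by a few mmHg as a rough estimate, with a larger hypoxic fraction. Increased oxygen consumption is the likeliest explanation for that fall, and pO2 should return towards baseline as the effect wears off.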